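A treatment meant to abolish something often only reduces it, and the remainder can look like proof that the target never mattered. In cultured cells, the receptor inhibitor LDN-193189 silences a signal triggered by the growth factor BMP, yet only weakens the same signal triggered by TGF-β, possibly because a neighbouring receptor helps. Success in one use does not certify the other.

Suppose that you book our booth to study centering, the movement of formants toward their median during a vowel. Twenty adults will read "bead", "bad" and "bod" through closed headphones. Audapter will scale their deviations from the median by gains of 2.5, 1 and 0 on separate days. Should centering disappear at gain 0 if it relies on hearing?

Your zero setting corresponds to the inhibitor, and any deviation reaching the ears to the surviving signal. Speakers might go on correcting with that remainder, so centering could persist and be wrongly declared independent of hearing. Unlike the cell biologist, you have no second drug to add, so you must measure what is left.

Audapter magnifies accurately, but expect gain 0 to leave roughly half the measured deviation. The evidence is limited, and imperfect formant estimates and filters are probably responsible. Record microphone and headphone signals, and extract formants with an independent offline tracker at 5–30% and 40–60% of each vowel. Divide each speaker's mean heard distance from the median by the mean produced distance, checking that gain 1 gives about 1. Choose gains from these ratios, and claim independence from hearing only if heard deviation is negligible from early in the vowel.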